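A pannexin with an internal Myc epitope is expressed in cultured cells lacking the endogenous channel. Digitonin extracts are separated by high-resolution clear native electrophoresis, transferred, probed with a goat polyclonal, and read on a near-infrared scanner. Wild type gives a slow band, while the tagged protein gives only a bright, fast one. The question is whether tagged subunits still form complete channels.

Start with what the scanner records. For species i and antibody a, approximately,

signal(i,a) = amount(i) × transfer efficiency(i) × binding(i,a).

Binding depends on assembly state. An insertion may spoil a serum's dominant epitopes while neighboring subunits cover the rest. The small species can therefore shine while the complete channel stays below background, whatever the gel or scanner. Three steps follow.

1. Change the binding term. Probe duplicate native blots of one extract with the polyclonal and anti-Myc, titrating each on native material. Include untagged, null, and functional Myc-tagged controls. A specific full-size band with either proves that some complex exists. Because binding is unknown, intensities cannot give the assembled fraction.
2. Remove the binding term. Myc may also be buried, or the complex scarce, so two blanks remain ambiguous. Record currents against wild-type and null cells. Retained activity suggests an undetected or detergent-sensitive complex, or an active smaller form.
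3. Require agreement. After confirming membrane delivery and solubility, infer impaired assembly or stability only when both antibodies find only smaller forms and currents change accordingly.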